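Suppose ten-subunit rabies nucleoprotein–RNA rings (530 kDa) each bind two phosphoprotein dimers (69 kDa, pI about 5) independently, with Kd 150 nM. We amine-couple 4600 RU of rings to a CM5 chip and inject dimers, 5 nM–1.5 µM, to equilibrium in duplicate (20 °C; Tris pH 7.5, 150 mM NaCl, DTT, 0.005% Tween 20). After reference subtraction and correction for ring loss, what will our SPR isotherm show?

SPR responds to mass near the surface, so I first work out the capacity: 4600 × (2 × 69/530) is about 1200 RU if every site survives coupling.

Could phosphoprotein sticking to the chip imitate binding? With a pI near 5, it is negative at pH 7.5, as is the carboxymethyl dextran, and 150 mM salt screens attraction through local basic patches. Distorting this curve would take something like a hundred RU that escaped reference subtraction, which I find unlikely. The highest concentration is only 0.1 mg/mL, giving a bulk signal of roughly 20 RU that the reference removes. Without ring binding, I would see an almost flat line.

Amine coupling could also block some sites. That would mainly lower the plateau without moving the midpoint, so I would not read a modest shortfall as a different stoichiometry.

I expect a single saturating hyperbola with a Kd near 150 nM and no second step, because the sites are equivalent and independent. A fully active surface would give about 40 RU at 5 nM, 600 RU at 150 nM and 1090 RU at 1.5 µM, which is 91% saturation. The fitted maximum should be about 1200 RU or somewhat lower.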